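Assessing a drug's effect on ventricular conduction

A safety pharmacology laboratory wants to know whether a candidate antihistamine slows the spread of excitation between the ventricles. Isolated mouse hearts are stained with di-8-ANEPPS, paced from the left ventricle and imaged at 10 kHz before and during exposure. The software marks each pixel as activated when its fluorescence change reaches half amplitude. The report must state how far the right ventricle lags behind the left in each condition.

Each pixel collects light from some depth. The mouse right ventricular wall is so thin that the septum probably contributes, and a later septal signal adds a slow climb after the wall's fast rise. Total amplitude grows, so half amplitude comes about 2 ms late. A lag of that size may be entirely artifact.

Before comparing conditions, inspect minimally filtered upstrokes and map where they have two phases. Then retime every pixel at the peak of its Savitzky–Golay derivative. Use the shortest window that gives a stable peak, and confirm that the peak falls on the initial fast rise. Map half-amplitude time minus derivative time, and recalculate the lag both before and during exposure.

Retiming only roughly halves the error, so a remaining millisecond is not proof of slow conduction. To establish a delay, record unipolar electrograms and time their steepest downstroke. Otherwise, report both optical timings and leave any 1–2 ms lag over two-phase sites unattributed. These sizes rest on limited evidence and should never be subtracted as a fixed correction.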